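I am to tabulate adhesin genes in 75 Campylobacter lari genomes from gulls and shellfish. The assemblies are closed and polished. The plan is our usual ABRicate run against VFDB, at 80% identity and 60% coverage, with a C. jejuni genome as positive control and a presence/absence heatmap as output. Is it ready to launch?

Most people would worry about genes split across contigs, but closed genomes dispose of that.

What bothers me is that I would be proving the search on one species and trusting it in another. Anything that detects by resemblance can overlook a variant and record it as nothing. Astrocyte counters meet this with the marker S100B, which labels nearly all the cells at the middle of one mouse brain tract yet misses many at its sides.

My C. jejuni control is that reassuring middle. If the C. lari genes differ enough from the references, my heatmap will show losses that never happened.

For C. lari this is only a suspicion. In Yersinia enterocolitica, though, these settings can miss *ail* in every carrier while finding other virulence genes and Y. pseudotuberculosis *ail*, probably because the reference is too divergent. So I won't launch yet. I'll look up which species supplied each reference and run a known C. lari carrier with identical settings. Before calling any gene absent, I'll also annotate with Bakta and align the candidates to a C. lari copy.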